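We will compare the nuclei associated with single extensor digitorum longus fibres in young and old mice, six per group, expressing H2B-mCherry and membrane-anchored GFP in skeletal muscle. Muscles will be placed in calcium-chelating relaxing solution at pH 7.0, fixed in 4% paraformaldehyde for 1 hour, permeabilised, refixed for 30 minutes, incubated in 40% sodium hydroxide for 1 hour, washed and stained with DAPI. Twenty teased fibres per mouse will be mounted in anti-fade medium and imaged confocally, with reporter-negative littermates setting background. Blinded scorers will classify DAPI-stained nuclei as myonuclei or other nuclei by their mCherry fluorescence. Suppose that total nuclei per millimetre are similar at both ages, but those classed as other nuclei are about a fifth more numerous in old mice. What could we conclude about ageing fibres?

Your classification depends on mCherry still fluorescing after the sodium hydroxide, so that is the step to size up. A 40% solution is at least 10 M, with a pH of 14 or more, whereas fluorescent proteins unfold at roughly pH 12 to 13. Tissue buffering, at tens of millimolar, is hundreds of times too small to help. Hydroxide should cross a millimetre-thick muscle in roughly ten minutes, and unfolding takes seconds to minutes, against your hour of exposure. Formaldehyde crosslinks will not preserve the fold under those conditions, and mCherry's chromophore is itself hydrolysed by strong base, so washing is unlikely to restore it. The membrane GFP will probably be lost too.

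Nuclear outlines and DAPI staining can survive alkaline maceration, so the fibres may look fine and give sensible totals. Most or all true myonuclei, however, will be scored as other nuclei. Reporter-negative littermates cannot expose this by setting a threshold, because they show only what absence of signal looks like.

A small difference in residual signal or autofluorescence could then produce your result. If 25% of nuclei scraped over the threshold in young fibres and 10% in old, the other class would rise from 75% to 90%, exactly a fifth, with no change in cell identity. Maceration also strips away connective tissue and many adhering cells, so real non-muscle nuclei should be a small minority, and their retention could vary with age-related fibrosis.

You could conclude only that total nuclei per millimetre are similar on these treated fibres. The apparent increase would not demonstrate myonuclear loss or more satellite or interstitial cells, because the reporter has most likely been destroyed. Omit the hydroxide and tease lightly fixed fibres mechanically, or isolate them with collagenase before fixing. Compare reporter-positive fibres with and without alkali first, expecting the great majority of nuclei on untreated fibres to be clearly red.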